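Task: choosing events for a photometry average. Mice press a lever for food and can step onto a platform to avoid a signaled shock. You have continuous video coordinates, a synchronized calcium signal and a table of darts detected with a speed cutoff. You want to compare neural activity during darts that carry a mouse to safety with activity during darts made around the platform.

The usual approach sorts darts by the zones occupied between onset and offset, but that interval may hold only the fastest part of a trip. A mouse can leave the lever below the cutoff and exceed it near the platform. That retreat enters the platform-only average, mixing the behaviors you meant to separate.

Rebuild the event sets before averaging.

1. Extract positions from 1 s before onset to 1 s after offset.
2. Relabel each path as lever, platform, both or neither.
3. Count a retreat only when lever precedes platform. Use paths that remain platform-only for the comparison set.
4. Flag windows overlapping shocks or other darts.
5. Keep the original onsets for alignment, and report averages under the old and new labels.

One second is a starting value, and the share of events that will change label is not established. Check video and the return of speed to baseline, then repeat with 0.5 s and 2 s margins to see whether the neural contrast holds.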